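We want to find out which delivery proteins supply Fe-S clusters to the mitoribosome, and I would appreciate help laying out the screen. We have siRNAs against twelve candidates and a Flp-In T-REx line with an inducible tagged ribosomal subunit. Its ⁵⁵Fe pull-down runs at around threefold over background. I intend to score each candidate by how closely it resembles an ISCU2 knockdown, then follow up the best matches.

Screens usually take ISCU2 knockdown as the benchmark for cluster loss, but here it may give the highest counts in the experiment. It causes mitochondria to hoard iron, some of which probably reaches the resin as aggregates. Merely tripling your background would erase the expected decrease, so your ranking could be backwards.

Set the benchmark by co-depleting the ribosomal proteins that ligate each cluster, leaving the bait untouched. This can remove the signal while cellular iron holds steady. Normalize resin counts to input protein, and confirm that this benchmark lies near an unrelated, identically tagged mitochondrial protein. Then score each candidate as (non-targeting − candidate)/(non-targeting − benchmark).

Measure lysate ⁵⁵Fe per milligram for every siRNA. Mark any candidate that shifts it as unresolved, since a real supplier could otherwise look negative. Blot for bait and partners too, because a hit may act indirectly, for example through METTL17, an Fe-S protein needed for ribosome assembly.

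These expectations rest on few observations, and results elsewhere vary. Before screening, compare lysate and control-resin counts under ISCU2, benchmark and non-targeting treatments.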